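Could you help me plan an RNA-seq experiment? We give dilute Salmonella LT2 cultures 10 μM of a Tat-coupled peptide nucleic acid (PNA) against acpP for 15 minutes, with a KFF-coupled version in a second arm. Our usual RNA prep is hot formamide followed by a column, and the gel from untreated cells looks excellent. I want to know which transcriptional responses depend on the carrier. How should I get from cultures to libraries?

Validate the extraction on cells treated with each intact conjugate before making libraries. After Tat-PNA treatment, hot formamide can markedly shift the apparent size of 23S and 16S rRNA despite column cleanup. Untreated cells, free Tat and KFF conjugates can all miss this, so one arm could carry an unnoticed artifact.

Prepare untreated, targeting, scrambled and free peptide cultures for each carrier. Stop them with RNAprotect Bacteria for 10 minutes and pellet at 21,000 × g for 20 minutes at 4°C. Lyse in TE (pH 8.0) with 0.5 mg/mL lysozyme for 5 minutes at room temperature. Add 3.5 volumes of RLT, then 1.5 times the combined volume of absolute ethanol, and purify on miRNeasy columns.

Run equal amounts (60–100 ng) on a 6% polyacrylamide, 7 M urea gel with SYBR Gold staining. The evidence covers only one strain, so confirm that your treated and untreated bands align. Then make all replicate libraries with this extraction, and compare the scrambled conjugates with untreated cells and each other to find carrier-dependent responses.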